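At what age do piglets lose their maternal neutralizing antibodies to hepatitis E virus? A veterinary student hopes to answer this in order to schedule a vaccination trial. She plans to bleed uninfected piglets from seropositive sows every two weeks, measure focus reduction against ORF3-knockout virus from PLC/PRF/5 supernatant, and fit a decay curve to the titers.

Question 1. What could make her choose too early an age?

Untreated stock makes neutralizing sera look negative. PLC/PRF/5 cells release the knockout inside a quasi-envelope that covers its capsid epitopes. This is known for a genotype 3c mutant tested with rabbit and wild boar sera, and she should assume it for her piglets. Maternal antibodies would seem to be gone while still circulating.

Question 2. How should she obtain the titers?

She should clarify the supernatant, bring it to 1% sodium deoxycholate, and hold it at 37°C for 2 hours to dissolve the membrane. After ultrafiltration through a 50,000 molecular weight cutoff unit, she mixes the recovered virus with fourfold serum dilutions. She sets the dose by infectious titer, since the knockout is less infectious per RNA copy than wild type.

Question 3. Which data should determine the schedule?

Curve fitting cannot recover activity that the assay never detected. She should fit log titers obtained with stripped virus against age, and schedule vaccination from where that line crosses her chosen threshold.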